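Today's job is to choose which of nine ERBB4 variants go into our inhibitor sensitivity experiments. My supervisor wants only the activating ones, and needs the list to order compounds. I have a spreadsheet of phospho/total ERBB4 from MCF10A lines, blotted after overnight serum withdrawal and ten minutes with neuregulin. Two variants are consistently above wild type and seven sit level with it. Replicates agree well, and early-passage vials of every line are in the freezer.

The two positives can go on the list, but I cannot drop the other seven. Activating ERBB4 variants can resemble wild type in this short assay, and good replicates only show that the resemblance is repeatable. Cutting them now could remove real drivers from all the drug work. I will mark them "undetermined: comparable to wild type after acute stimulation; prolonged deprivation not tested".

What I need is phosphorylation measured under the sustained deprivation used to test growth.

1. I will thaw the early vials and check ERBB4 expression, since wild type can fade over months in EGF medium even under selection.
2. I will plate the variants, wild type, vector and the known activator S303F in complete medium, thinly enough to last eight days.
3. The following day is day 0. I will wash and change to EGF-free medium with 10% serum and the usual other supplements. Each line gets wells with and without 50 ng/mL neuregulin-1β throughout, all fed together.
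4. On day 8, I will blot for phospho-ERBB4, total ERBB4 and a loading control. My score is the variant's phospho/total ratio over wild type's in the matching medium. I will record total receptor as well, and probe phosphorylated EGFR, ERBB2, ERBB3, AKT and ERK for support.
5. Alongside, I will run 96-well plates at 2,000 cells per well in the same media. Growth is day 8 viability over day 0 viability, normalised to wild type, which itself supports growth with neuregulin.

Any variant reproducibly above wild type in phosphorylation joins the list, with priority for those that also grow more. The evidence behind eight days is slim and gives no cutoff, so S303F is my check. If it fails to separate, that run excludes nothing. Even valid negatives go into IL3-deprived Ba/F3 cells before I set them aside, because many variants show up in only one model.

I will tell my supervisor that two are ready and seven are pending.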